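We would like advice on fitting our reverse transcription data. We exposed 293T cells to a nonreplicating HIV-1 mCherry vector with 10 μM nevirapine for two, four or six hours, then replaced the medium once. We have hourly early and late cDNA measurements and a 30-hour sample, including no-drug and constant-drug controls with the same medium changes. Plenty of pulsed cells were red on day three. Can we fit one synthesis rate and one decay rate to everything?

First check whether synthesis resumed when you changed the medium. It may have stayed low for hours, and a two-rate fit would misread that as slower synthesis or faster decay. Red cells on day three cannot tell you when it restarted.

1. Plot every condition against a common untreated reference. Compare each recovery slope with the no-drug culture's opening rise and with the constant-drug curve. I would expect a weak rise, especially in late products.
2. Use the 30-hour values to judge whether the missing DNA eventually appears. A deficit that grows with pulse length suggests loss of competent particles.
3. Set the six-hour pulse aside and fit the rest. Examine the residuals after drug removal separately, since even a model with decay can overshoot there.
4. If it does, add a recovery lag or a fraction that never resumes, and test the revision on the six-hour data.
5. Repeat one pulse with additional washes. Better recovery would point toward carryover.

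This behavior is sparsely documented and its cause is unresolved, so report any fitted lag as a description of your own conditions.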